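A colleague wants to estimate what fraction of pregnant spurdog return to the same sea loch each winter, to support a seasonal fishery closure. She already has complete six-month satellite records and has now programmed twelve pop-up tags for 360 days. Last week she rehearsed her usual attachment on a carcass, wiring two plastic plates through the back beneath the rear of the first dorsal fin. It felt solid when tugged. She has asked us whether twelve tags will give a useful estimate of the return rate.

The estimate depends first on whether the tags are still attached next winter. Both of her wires lie in thin muscle, and wires can slowly travel out through it, presumably under the tag's drag. Expect many such attachments to shed after about six to seven months, before any return could be recorded. Neither a tug nor a successful half-year deployment tests for this.

She should move the plates forward so that the front wire passes through the cartilage at the base of the first dorsal spine.

1. Dissect a carcass of matching size to locate that cartilage and confirm clearance above the vertebral column. No exact depth has been established.
2. Prepare two plastic plates of about 45 × 10 × 2 mm, 3 mm silicone pads, 0.8 mm stainless steel wire and a harness of 1 mm braided nylon.
3. Place a padded plate on each flank below the fin, with the front holes over the spine's base.
4. Push a hollow needle from flank to flank through the cartilage just where the spine starts. It should resist more than muscle does. Avoid both the hard spine and the vertebrae.
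5. Pass a second needle parallel to it, one hole spacing behind, through muscle. Draw the wires through and secure the plates.
6. Size the harness loop so that the tag trails clear of the fin, keeping it short enough to limit entanglement.

Before calculating a return rate, she should classify every early ending by cause, recover tags where possible and inspect recaptured sharks for wire movement. A tag that surfaces early with plates and harness attached suggests pull-through, and must not be scored as a shark that failed to return.

Support for this placement is limited, comes from large pregnant females and does not extend beyond a year. Even with secure anchors, she should expect to lose some records to recapture or tag failure, so twelve tags will give only a rough estimate.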